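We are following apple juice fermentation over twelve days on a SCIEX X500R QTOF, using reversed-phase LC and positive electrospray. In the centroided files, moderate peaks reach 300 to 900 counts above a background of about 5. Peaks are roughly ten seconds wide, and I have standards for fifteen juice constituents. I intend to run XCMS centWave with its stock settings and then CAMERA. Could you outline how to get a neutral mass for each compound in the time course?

Electrospray usually gives one strong ion per compound plus weaker adducts and fragments, and CAMERA needs at least two related ions to calculate a mass. At your intensities, an adduct one tenth the height of its protonated ion reaches only 30 to 90 counts. The stock `prefilter = c(3, 100)` demands three scans of at least 100, so it would keep the main ion and erase its partner. Your table would look healthy but yield few masses.

1. Inspect the raw spectra of your standards and list their co-eluting adducts and fragments. Cover weak, strong, early and late compounds.
2. Turn the prefilter off, which is the change that counts most: `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Allow for longer processing and more features.
3. Raise the prefilter and `snthresh` gradually, stopping before listed ions disappear. A low `snthresh` cannot compensate for a high prefilter, which acts earlier.
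4. Run `groupFWHM`, then annotate with and without `groupCorr`. Real adducts may differ in shape, so reduce the correlation cutoff if known partners separate.
5. Count the standards with correct masses. Trace each miss to an undetected companion, a split group or an absent adduct rule.
6. Retain unannotated features as possible [M+H]+ ions. Both findMAIN and mzAdan handle single ions, though they leave more candidates to check.
7. Overlay ion chromatograms to expose neighbors posing as partners, and examine unusual mass errors, since [M+Ca-H]+ sits about 9 mDa below [M+K]+.

Support for these settings is limited and comes from TripleTOF instruments. Your similarly small intensity values are the reason to expect the same loss, so confirm it by processing one juice file with the prefilter on and off. Check quantitative precision separately before interpreting time trends.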